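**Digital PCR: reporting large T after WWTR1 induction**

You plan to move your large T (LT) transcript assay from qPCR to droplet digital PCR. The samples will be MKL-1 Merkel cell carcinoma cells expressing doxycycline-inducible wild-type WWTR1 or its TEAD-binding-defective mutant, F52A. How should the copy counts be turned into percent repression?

Dividing wild-type counts by F52A counts will overstate repression, however precisely you count. In MKL-1, wild-type WWTR1 lowers LT transcripts while F52A raises them, so that ratio includes both changes.

Add a line carrying GFP in the same vector, and give all three 2 μg/mL doxycycline for 3 days in biological replicates. Normalize LT to a reference transcript, then calculate repression as 100 × (1 − construct/GFP). A negative value means an increase. Retain F52A to test whether repression needs TEAD binding, and report both constructs relative to induced GFP.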